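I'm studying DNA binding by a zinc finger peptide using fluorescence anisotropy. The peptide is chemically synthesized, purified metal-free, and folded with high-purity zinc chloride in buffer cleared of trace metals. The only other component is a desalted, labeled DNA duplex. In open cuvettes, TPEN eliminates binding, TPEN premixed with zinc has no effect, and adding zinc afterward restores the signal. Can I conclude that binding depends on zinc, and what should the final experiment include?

Your peptide started metal-free, and zinc is the only transition metal you supplied. That makes the usual reading correct.

TPEN with zinc rescue misleads in cells, lysates and other samples containing copper. There, oxygen lets TPEN trap tightly held Cu(I) as Cu(II), and zinc loading prevents this along with zinc removal. Your cuvettes are exposed to air, but they hold no copper pool for TPEN to strip. You don't need a Cu(I)-selective chelator or its loaded control.

For the final experiment, measure DNA alone, DNA with folded peptide, that mixture with TPEN, and that mixture with zinc-preloaded TPEN. Use enough TPEN to exceed the total zinc, and wait for a stable signal. Then add zinc back to the TPEN sample until it covers both the chelator and the peptide. Work promptly so the exposed cysteines don't oxidize, and check that neither TPEN nor zinc shifts the anisotropy of DNA alone.

Repeat with independently folded batches, and report that DNA binding requires zinc and is reversibly lost on its removal.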